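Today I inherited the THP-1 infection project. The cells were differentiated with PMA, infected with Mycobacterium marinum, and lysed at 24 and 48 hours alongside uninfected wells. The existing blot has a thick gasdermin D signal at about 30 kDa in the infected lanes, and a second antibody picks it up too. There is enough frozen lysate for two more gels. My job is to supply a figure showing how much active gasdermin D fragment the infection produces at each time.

My first decision is what belongs inside the densitometry box. With mycobacteria in THP-1 cells, a thick signal here can be two bands at 30–32 kDa, with only the upper matching the pore-forming fragment. Both antibodies can bind both species, so their agreement cannot choose for me. Boxing everything would multiply the true signal by 1 + lower/upper intensity, doubling it if the bands are equal. The evidence for this doublet is narrow, so I need to see what my own lysates contain.

I will first make a reference by giving differentiated THP-1 cells 100 ng/mL LPS for four hours and then 20 µM nigericin for 30 minutes. Everything depends on this lane. Without it, my legend could only say "an approximately 30 kDa GSDMD fragment."

Next I will run it beside the infected and uninfected samples from both times, loading 20 µg each on a 12% Bis-Tris gel. I need a long run and brief exposures to see a gap of 1–2 kDa.

I will select whichever band lines up with the reference. I expect the upper one, but even a lone band could be the other species. If I cannot tell, I will spend my second gel on a lane containing sample and reference together.

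For each time, I will divide the matching band's background-corrected intensity by actin, then divide by the same ratio from uninfected cells. If those controls are at background, I will stop at band/actin. Any other band gets its own column marked "unassigned," because I have no grounds to call it inactive.

The figure will say "cleavage." To link it to virulence, I would need a nonpathogenic comparator such as M. smegmatis, which can also produce both bands. To claim pyroptosis, I would need a separate death assay after knockout or validated inhibition, with comparable bacterial uptake.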